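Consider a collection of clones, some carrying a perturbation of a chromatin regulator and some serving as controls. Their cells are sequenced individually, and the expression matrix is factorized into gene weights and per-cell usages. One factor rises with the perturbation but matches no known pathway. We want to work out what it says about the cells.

Suppose each affected cell activates each of G susceptible genes independently, with small probability p. It expresses about Gp of them, while two cells share about Gp², only a fraction p of either set. All G means nevertheless rise, so NMF can fit one factor. Naming a state would describe an average that no cell resembles, while discarding the factor would hide real variation.

The model predicts dissimilar high-usage cells. Therefore compute S, their median pairwise Pearson correlation over the factor's top 20 genes.

It also predicts scattered clones. Define dispersion as median distance to the clone centroid in 30 principal components, and compute R, its Spearman correlation with median clonal usage.

Because NMF also finds factors in noise, both statistics need a null. Shuffle each gene across cells, refit at the same rank 30 times, and recompute S and R using the observed dispersions. For low S and high R, calculate P = (1 + null values at least as extreme)/(1 + null factors).

Shallow sequencing can mimic this scatter. Before concluding that the factor measures variability, match depth, repeat within perturbed clones, and seek independent support from ATAC entropy.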